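Compare a treatment with nothing, and its active ingredient gets the credit or blame for everything that came with it. Beetle larvae lacking a digestive enzyme survive better when fed a replacement. But boiled enzyme helps somewhat too, probably as food. To isolate catalysis, you must compare active enzyme with boiled.

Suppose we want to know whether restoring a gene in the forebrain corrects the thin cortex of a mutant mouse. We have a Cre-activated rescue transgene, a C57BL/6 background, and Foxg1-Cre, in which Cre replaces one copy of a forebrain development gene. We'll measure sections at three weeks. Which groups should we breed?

The beetles' enzyme came with a meal, and our rescue comes with a disabled Foxg1 allele. If that thins the mutant cortex further, a working transgene could look useless. If it eases the defect, a useless one could look effective. For this mouse, that's only a suspicion. In flies, though, limited evidence shows one copy of the driver repo-GAL4, a lethal insertion in repo, lengthening a mutant's already long nerve cord by nearly half.

You can't boil a driver, so keep it and leave out the cargo. Breed mutants with one Cre copy, mutant littermates with Cre plus the transgene, and wild types. Judge rescue between the first two. Add driverless mutants, if you can, to learn whether the driver moves the baseline.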